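Damage can go unnoticed when something else delivers the same result. Two enzymes clip the cell-surface protein annexin A2 into fragments of nearly equal size. Inhibit either, and the other still leaves a similar band on a blot, making the inhibited enzyme seem irrelevant.

Likewise, removing a methyl group that a protein recognises on DNA may scarcely weaken binding, probably because the complex rearranges and regains energy elsewhere. Neither measurement reveals how its result came about.

**Exercise**

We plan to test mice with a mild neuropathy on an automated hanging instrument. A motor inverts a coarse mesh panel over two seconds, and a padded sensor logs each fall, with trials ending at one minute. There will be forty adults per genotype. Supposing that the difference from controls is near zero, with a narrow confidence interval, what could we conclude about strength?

**Solution**

This instrument also logs an outcome without its means, so a substitute could hide a loss. Grip corresponds to the inhibited enzyme or missing methyl, and bracing against the mesh to whatever takes over. Weakness would be underestimated.

Strength therefore remains unresolved. On cage tops, impaired mice can equal healthy times, probably by staying still, hooking their hind paws and wrapping their tails. Precise timing cannot exclude a large deficit. To see whether this mesh allows such tactics, film and score all three behaviours. Then give three 60-second trials on a 3 mm rod over padding, recording falls, hindquarter lifting and travel, with arrival at an end post counted as success.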